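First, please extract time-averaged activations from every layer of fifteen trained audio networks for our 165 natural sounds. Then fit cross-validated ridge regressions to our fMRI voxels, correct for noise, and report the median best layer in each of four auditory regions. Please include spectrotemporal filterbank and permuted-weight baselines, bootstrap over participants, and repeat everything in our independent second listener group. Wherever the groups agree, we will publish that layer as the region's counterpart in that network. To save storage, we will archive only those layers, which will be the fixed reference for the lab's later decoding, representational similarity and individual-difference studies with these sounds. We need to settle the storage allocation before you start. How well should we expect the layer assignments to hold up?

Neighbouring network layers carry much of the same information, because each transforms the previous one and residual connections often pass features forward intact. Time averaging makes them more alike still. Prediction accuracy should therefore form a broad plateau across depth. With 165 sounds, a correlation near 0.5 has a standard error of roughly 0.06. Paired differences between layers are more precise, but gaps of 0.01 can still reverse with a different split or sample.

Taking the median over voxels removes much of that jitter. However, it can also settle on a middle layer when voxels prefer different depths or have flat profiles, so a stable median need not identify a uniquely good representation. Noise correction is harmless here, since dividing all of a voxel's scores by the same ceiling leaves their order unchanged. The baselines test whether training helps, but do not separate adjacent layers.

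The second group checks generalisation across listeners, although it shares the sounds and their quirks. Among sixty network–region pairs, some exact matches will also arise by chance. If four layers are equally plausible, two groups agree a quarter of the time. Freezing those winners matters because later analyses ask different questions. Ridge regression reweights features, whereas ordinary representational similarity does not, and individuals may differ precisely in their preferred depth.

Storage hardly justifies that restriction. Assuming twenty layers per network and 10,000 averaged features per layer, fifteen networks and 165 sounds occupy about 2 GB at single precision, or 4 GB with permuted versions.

Would an uncertainty range protect the published claim, though? It would describe only variation under ridge regression. A layer containing a few brain-like features among many irrelevant ones can win once those features are reweighted, yet score poorly in representational similarity, where the irrelevant ones still count. That difference is systematic, so it would recur in both listener groups and escape every bootstrap.

Its size cannot be inferred from your design. Experimental evidence, so far limited, suggests that regional best layers tend to replicate very closely across listeners while agreeing only weakly between the two metrics. What usually survives is the placement of non-primary cortex deeper than primary cortex.

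Expect good replication, then, without a unique counterpart for each region. Allocate about 10 GB for every layer and run representational similarity alongside regression, comparing agreement between metrics with each metric's agreement between groups. Name a layer only where both support it, and otherwise label the assignment with its metric. I am fairly confident of the coarse ordering, but your data must establish the extent of disagreement.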